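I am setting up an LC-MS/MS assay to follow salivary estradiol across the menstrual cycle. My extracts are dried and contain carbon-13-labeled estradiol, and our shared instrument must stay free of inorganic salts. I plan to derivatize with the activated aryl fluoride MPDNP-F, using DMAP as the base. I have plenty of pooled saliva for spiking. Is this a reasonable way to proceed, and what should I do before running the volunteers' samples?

The signal from derivatized estradiol depends on how much is converted, and that depends on pairing the base with the reagent. DMAP falls short with sulfonyl chlorides such as dansyl chloride and pyridine-3-sulfonyl chloride, for which quinuclidine in acetonitrile is the better salt-free replacement for carbonate. Your reagent is an activated aryl fluoride whose reaction with estradiol is promoted by DMAP, so go ahead as planned.

1. Add MPDNP-F and DMAP to dried, spiked saliva extracts under the usual conditions for that reagent.
2. Confirm in replicates that the absolute product area has leveled off at your chosen reaction time.
3. Send early-eluting DMAP to waste. Check for ion suppression by infusing preformed derivative after the column during a reaction blank injection.
4. Treat calibrators and quality controls exactly like the samples, and calculate concentrations from ratios to the labeled standard.
5. Establish the quantification limit in saliva, making sure it covers the low concentrations expected early in the cycle.

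Once those routine checks pass, run the volunteers' samples.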